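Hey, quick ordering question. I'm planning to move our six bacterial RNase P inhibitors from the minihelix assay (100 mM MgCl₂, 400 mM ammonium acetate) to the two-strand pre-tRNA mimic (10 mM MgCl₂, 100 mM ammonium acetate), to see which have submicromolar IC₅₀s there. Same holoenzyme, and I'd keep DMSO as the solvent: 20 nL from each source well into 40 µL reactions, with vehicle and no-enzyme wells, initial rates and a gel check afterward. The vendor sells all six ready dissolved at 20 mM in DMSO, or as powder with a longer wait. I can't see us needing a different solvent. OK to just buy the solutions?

Putting 20 nL into 40 µL is a 2,000-fold dilution, so a 20 mM stock gives a top concentration of 10 µM in 0.05% DMSO. Buying solutions fixes that ceiling, and I need to know whether it is high enough. A compound with an IC₅₀ of 1 µM would show about 90% inhibition there with an ordinary slope, and more potent ones would be covered by diluting the source wells. Weak compounds might give incomplete curves, but they would still be correctly classed as not submicromolar.

Could the new conditions make that range inadequate? Dropping magnesium tenfold and ammonium acetate fourfold can change RNA folding, substrate affinity and inhibitor binding, and the substrate itself differs, so I wouldn't expect the minihelix potencies to carry over exactly. But that is what the experiment measures, and a compound that shifts beyond 10 µM simply gives a negative answer. The bacterial holoenzyme normally works well at 10 mM magnesium, so I have no particular worry about activity.

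As for the solvent, 0.05% DMSO is very unlikely to disturb the enzyme or the annealed substrate, and the vehicle wells match it. Precipitation or aggregation on dilution into buffer would be the same if I dissolved the powder myself. If the readout is fluorescent, optical interference would also be independent of the purchase format, and the gel provides a separate look at cleavage. Powder would help for a compound unstable in DMSO, or if I needed a stronger stock or another solvent, but nothing here points to any of those.

Yes, I'm quite confident the 20 mM solutions will do the job, so buy them and run the assay as planned.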